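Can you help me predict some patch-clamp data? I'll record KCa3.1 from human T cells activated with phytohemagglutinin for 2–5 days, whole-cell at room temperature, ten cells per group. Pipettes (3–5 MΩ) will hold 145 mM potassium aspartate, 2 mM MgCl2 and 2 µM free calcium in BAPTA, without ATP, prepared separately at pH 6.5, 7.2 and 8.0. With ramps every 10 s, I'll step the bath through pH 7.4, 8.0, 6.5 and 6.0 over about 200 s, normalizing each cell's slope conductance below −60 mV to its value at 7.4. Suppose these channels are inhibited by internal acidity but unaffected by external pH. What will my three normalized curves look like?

Each cell keeps one pipette pH throughout, so internal acidity scales its conductance by the same factor in every bath. Dividing by that cell's value at pH 7.4 cancels the factor. Provided the pipette solution has its usual pH buffer, brief bath changes should shift internal pH little, and the slope below −60 mV largely excludes Kv1.3, which is closed there.

The missing ATP deserves a thought, because phosphorylation supports KCa3.1 activity and, with a fixed bath order, rundown would resemble inhibition by the later, acidic solutions. It would have to be substantial within about 200 s, however. Calcium gates this channel through bound calmodulin without consuming ATP, and 2 µM is near saturation, so the current should be reasonably stable over so short a run once it has finished developing after break-in. I would expect slight drift at most.

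The internal effect will appear in the raw conductances, preferably expressed per unit capacitance. These will be lowest with the pH 6.5 pipette and higher at 7.2 and 8.0. The acidic group may be noisier after normalization, because its smaller currents leave leak as a larger share of the signal.

Your three normalized curves should be essentially flat and superimposed, staying near 1.0 from bath pH 6.0 to 8.0, however strongly they differed in size before normalization.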